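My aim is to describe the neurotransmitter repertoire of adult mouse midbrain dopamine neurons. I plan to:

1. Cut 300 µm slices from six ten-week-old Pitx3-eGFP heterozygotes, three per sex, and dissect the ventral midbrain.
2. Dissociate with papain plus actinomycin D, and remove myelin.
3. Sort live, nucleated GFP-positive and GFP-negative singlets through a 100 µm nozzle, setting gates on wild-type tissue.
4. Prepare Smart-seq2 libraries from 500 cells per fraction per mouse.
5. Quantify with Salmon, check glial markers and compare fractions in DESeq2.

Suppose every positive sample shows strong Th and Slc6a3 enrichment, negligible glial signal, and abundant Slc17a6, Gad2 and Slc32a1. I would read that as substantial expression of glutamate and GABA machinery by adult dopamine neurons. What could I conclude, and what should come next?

Each library reports the summed RNA of 500 cells selected for green fluorescence. It shows which transcripts shared a tube, whereas the proposed conclusion requires that they shared a cell.

Several sources of stray signal are reasonably controlled. Wild-type gates address autofluorescence, singlet sorting limits attached neighbors, and actinomycin D suppresses transcription during dissociation. Ambient RNA and adhering neuronal fragments remain possible, but negligible glial signal argues against general carryover large enough to make three transcripts abundant. Losing one Pitx3 copy could modestly alter expression, although it is unlikely to create an entire transmitter program.

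The more serious risk is that GFP reports Pitx3 locus activity, which need not coincide with dopaminergic identity. The ventral midbrain, especially its medial part, contains glutamatergic and GABAergic neurons intermingled with dopamine neurons, and some related cells may express Pitx3 with little or no Th. These would be live, fluorescent singlets without glial markers. If they formed roughly a tenth of the sort, about fifty cells per library could supply plentiful Slc17a6, Gad2 and Slc32a1, while the remainder supplied strong Th and Slc6a3 enrichment. The stated result could therefore appear in every mouse even if no dopamine neuron expressed those three genes. Comparison with the negative fraction cannot resolve this.

True coexpression is plausible, particularly for Slc17a6 in medial dopamine neurons. Abundant Slc32a1 is more suspicious, because dopamine neurons can release GABA using membrane uptake and VMAT2, whereas Gad2 together with Slc32a1 is the ordinary signature of a GABAergic neuron.

The supportable conclusion is that the Pitx3-eGFP population contains these transcripts, with a substantial risk that different cells contribute them. That ambiguity is certain, although the extent of mixing is unknown. The next step should be multiplex in situ hybridization on adult reporter sections, scoring each transcript against Th, Slc6a3 and GFP in individual cells across the nigra and ventral tegmental area. Expression should be attributed to dopamine neurons only where it coincides with their markers.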